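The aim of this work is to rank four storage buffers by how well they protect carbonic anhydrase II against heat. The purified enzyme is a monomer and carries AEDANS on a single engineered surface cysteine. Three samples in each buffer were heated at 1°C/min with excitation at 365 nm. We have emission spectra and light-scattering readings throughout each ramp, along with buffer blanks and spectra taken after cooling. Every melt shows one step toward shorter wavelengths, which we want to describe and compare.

The natural first approach is to read the blue step as burial of the dye during denaturation and rank the buffers by its midpoint. That approach is appropriate here. It can mislead when the label is on one subunit of a noncovalent complex, such as a myosin light chain, because the released subunit may emit bluer than the bound one. Such cases need a spectrum of the free subunit. This enzyme is already a lone chain, so subunit release cannot contribute, and the standard analysis will be used.

1. Subtract the matching buffer blank from each spectrum, and flag any readings in which heavy turbidity distorts the emission band.

2. Compute L = I450/I535 at every temperature. The ratio rises as emission moves to the blue and largely cancels changes in overall brightness.

3. Fit straight baselines below and above the step. Normalize the data as P = (L − Llow)/(Lhigh − Llow), evaluating both baselines at each temperature.

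4. Fit each run to P(T) = 1 − 1/[1 + exp((T − T0.5)/d)], where T0.5 is the midpoint and d is the width. Inspect the residuals for signs of a second transition.

5. Compare the cooled spectra with the starting spectra. If the change persists, report apparent midpoints that apply to this heating rate and protein concentration.

6. Plot scattering beside P. Describe the step as movement of the dye into less polar surroundings in denatured or aggregated protein, and note whether aggregation accompanies it.

7. Rank the buffers by mean midpoint, with confidence intervals for their differences. Leave buffers unranked against each other where the replicates cannot separate them.

The comparison depends most on using the same heating rate, protein concentration and baseline rules throughout. The buffer with the highest midpoint will be reported as the most protective under these heating conditions.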